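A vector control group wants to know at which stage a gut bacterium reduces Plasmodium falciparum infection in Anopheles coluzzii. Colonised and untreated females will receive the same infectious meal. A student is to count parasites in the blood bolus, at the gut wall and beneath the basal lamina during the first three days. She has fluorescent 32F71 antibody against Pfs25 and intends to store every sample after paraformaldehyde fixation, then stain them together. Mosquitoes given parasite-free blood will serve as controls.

Test the stain on known parasites, with and without fixation, before preserving any experimental samples.

**1. How is that test done, and why does it come first?**

Split bloodmeal ookinetes from an infected batch. Stain half unfixed and half after the planned fixation, treating uninfected material likewise. Clone 32F71 appears not to recognise ookinetes after paraformaldehyde, so both groups could score zero whatever the bacterium does. Parasite-free controls reveal false signal but cannot reveal missing signal. An altered epitope is the likely, unproven explanation. Neither a short fixation nor fixed oocysts should be presumed to work.

**2. How should she prepare each stage?**

For the bolus, air-dry gut homogenate on coated slides, fix for two minutes in ice-cold acetone and stain. Binding survives, but position is lost.

For invasion, take blood-filled guts at 28–32 hours and cut complete, oriented series at 2 µm, allowing 300–400 sections per gut. Stain with Giemsa and read at 400–1000×, tracking individuals between sections. Tally parasites that have not entered the epithelium, those within it and oocysts separately, since many at the wall will not yet have invaded. Flat sheets would require separate validation of another antibody, acetone fixation or staining before fixation.

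For young oocysts, dissect at 56–62 hours and incubate intact, unfixed guts with FITC-32F71 in PBS. Detergent is unnecessary because Pfs25 is on the surface. Titrate the antibody, starting with 30 minutes at room temperature, a time borrowed from homogenates that may need adjusting. Wash, mount in a known orientation and image promptly within containment, counting round, green-rimmed bodies on the basal side.

**3. How can she check a low early count?**

She should retain females from both groups for conventional oocyst counts on day 10. Abundant oocysts following empty early preparations expose a detection failure. A decline is different, because oocysts can die in some parasite and mosquito combinations.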